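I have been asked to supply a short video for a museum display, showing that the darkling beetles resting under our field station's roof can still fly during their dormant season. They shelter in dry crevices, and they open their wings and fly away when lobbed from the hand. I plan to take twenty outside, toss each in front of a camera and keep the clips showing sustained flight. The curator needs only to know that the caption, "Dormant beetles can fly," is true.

Dormancy makes me think twice about a toss. Fully dormant *Luprops tristis* fail to fly when thrown, although they depart in numbers from an earthen tile half covered with water. Someone who only threw those beetles could wrongly call them flightless. If mine just fell, I would set up that tile, and I would dissect before saying anything about wasted muscles.

But mine fly when lobbed. The error I am thinking of comes from trusting a negative, and my caption rests on a positive. A beetle that powers itself away has working flight muscles, whatever persuaded it to use them. Nor is the curator asking what fraction of the population can fly, so an occasional refusal does not affect the answer. A tray of water would add nothing here.

I will take the beetles straight from their shelter so that they are still dormant, and frame the shot widely enough to distinguish powered flight from the arc of the throw. Then I will toss them as planned and send the clearest clips.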